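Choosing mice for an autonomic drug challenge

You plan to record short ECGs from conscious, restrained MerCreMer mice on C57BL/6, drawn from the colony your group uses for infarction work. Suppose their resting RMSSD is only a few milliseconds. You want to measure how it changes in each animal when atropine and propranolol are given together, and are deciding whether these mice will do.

RMSSD arises from beat-to-beat changes in cycle length, shaped partly by autonomic nerves, and it runs low in restrained C57BL/6 mice. That background causes trouble when you seek a fall after infarction, which is slight there but large in 129/Sv hybrids. Labs differ on that, so such projects need their own comparison of infarcted and sham mice. Your endpoint is the response to combined autonomic blockade, for which C57BL/6 is suitable. Keep these mice, record before and after dosing under identical restraint, and compare the paired RMSSD changes with those after vehicle.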